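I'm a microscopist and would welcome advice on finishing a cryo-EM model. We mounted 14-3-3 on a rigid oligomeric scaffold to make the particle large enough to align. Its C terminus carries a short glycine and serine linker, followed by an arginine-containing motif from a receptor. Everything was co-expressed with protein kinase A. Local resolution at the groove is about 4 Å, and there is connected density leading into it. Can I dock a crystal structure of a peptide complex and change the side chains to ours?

Dock the folded protein, but assign the peptide by following its tether. As in a crystal, the kinase may phosphorylate a linker serine just before the arginines, and that segment could bind backwards. At 4 Å, either occupant could fit your template. Support for reversed binding is slim, so your motif remains the first hypothesis.

List every tail serine and threonine, noting arginines two or three positions away on either side. Then, with no peptide modeled, trace from the conserved C-terminal tryptophans of all nearby subunits. Count the residues along the connection and note which end of the groove it enters. A candidate n residues onward reaches at most about 3.5 × n Å between alpha carbons. A long gap excludes early serines. A short gap permits a loop, but a continuous path too short for your motif points to the linker.

Refine feasible candidates identically in both directions, comparing connectivity, geometry and bulky side chains. Examine grooves separately, since symmetry averaging can blend different occupants. If the models tie, deposit only backbone and phosphate and state the ambiguity. The stronger test is to image a version without linker serines and compare the density.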